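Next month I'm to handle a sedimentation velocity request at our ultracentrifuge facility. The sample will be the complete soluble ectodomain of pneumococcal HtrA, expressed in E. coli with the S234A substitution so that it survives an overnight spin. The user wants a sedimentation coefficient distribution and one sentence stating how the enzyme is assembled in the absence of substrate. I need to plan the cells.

The centrifuge will faithfully describe whatever I load, so my main decision is which proteins to ask for. S234A purifies as hexamer and monomer without added substrate, but the wild-type ectodomain is a monomer. That difference lies in the samples, and switching from a column to a rotor won't remove it. I need active wild type in the same run. Its activity in vitro is low, and the user can purify it as it is.

First, I'll ask for a cleavage assay on the wild type and a gel of both proteins. I'll repeat the gel afterward so that I don't mistake fragments for small species.

Second, I'll dialyze both against one batch of buffer and keep the dialysate for the reference sectors.

Third, I'll fill six cells, pairing the proteins at three concentrations across the user's working range, and spin them together at 20 °C.

Fourth, I'll fit c(s) distributions with the proper buffer density and viscosity, without imposing a trimer. For similar shapes, s scales as mass to the two-thirds power, so a hexamer should sediment a little over three times as fast as a monomer. Sedimentation equilibrium can help with an unclear mass.

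Fifth, I'll look for exchange by seeing whether the populations move with concentration and by rerunning separated column fractions.

The user may ask where a fast species comes from. Captured host peptides and altered domain coupling are both only possibilities. I can suggest mass spectrometry for peptides, followed by stripping, refolding, and fresh runs without and with substrate. I can't promise that this treatment would make the mutant behave normally, so the reference stays the same.

I'll book six cells and request both proteins today. Wherever the distributions differ, my sentence about the resting ectodomain will come from the wild type.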